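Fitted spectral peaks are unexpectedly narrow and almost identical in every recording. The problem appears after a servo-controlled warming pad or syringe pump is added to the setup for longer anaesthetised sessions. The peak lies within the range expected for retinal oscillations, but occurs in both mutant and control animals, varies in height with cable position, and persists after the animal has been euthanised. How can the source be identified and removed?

This is equipment interference, most likely from the pad's switching controller or the pump's stepper motor. Persistence after death rules out the retina, and cable sensitivity points to electrical pickup.

Put the electrodes in saline in their usual position and watch a live spectrum. Unplug each device from the wall in turn, since standby can leave its power supply running.

- If the pad is responsible, the peak's height will often change with heating demand. Use a circulating water pad or a linear DC controller, or put grounded, insulated foil between the pad and the animal.
- If the peak moves with infusion rate, it is the pump. Move it outside the Faraday cage and ground its case. The fluid line can also carry noise in, so keep it away from the headstage.
- If the peak moves with sampling rate, higher-frequency noise is aliasing. Low-pass filter before digitising, well below half the sampling rate.
- If it remains with a device off but connected, suspect a ground loop. Bring grounds to one point, leaving protective earths intact.

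Keep signal and reference leads short and twisted together, and confirm the fix with everything running.

For existing data, exclude the affected bins and harmonics from the fit, identically in both genotypes. Avoid a broad notch filter, which would remove real oscillations too.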